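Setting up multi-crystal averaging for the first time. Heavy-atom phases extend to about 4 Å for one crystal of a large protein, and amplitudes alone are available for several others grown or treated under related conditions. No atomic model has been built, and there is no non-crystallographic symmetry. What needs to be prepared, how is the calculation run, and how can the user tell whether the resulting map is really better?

You need scaled amplitudes for each crystal, the starting phases, a molecular mask, and operators mapping that mask into every other cell. The method depends on the crystals being non-isomorphous, so compare them first. Cell changes of a few percent or a different space group are valuable, whereas nearly identical sets are better merged. Use consistent indexing, correct anisotropy, estimate each solvent content, and keep the experimental phases as Hendrickson-Lattman coefficients.

Solvent-flatten the phased map and draw a mask around one molecule, trimming overlaps with symmetry mates. Separating it from its neighbours is often the hardest part. Cut out that density, place it in a box several times its size, and use it as a Phaser search model against each other crystal to obtain the operators. For modest cell changes, refining from the original position may suffice. If the protein flexes, give each domain its own mask and operators.

Run DMMULTI or phenix.multi_crystal_average, with the other crystals initially unphased. Each cycle averages the masked density, flattens the solvent, calculates new phases and combines them with the experimental ones where available. Start where the phases are reliable, perhaps 5 to 6 Å, refine the operators, and extend in small steps over 100 to 200 cycles.

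While the mask is crude, begin with a partner whose cell is close to the phased one (1 to 2% off can suffice), even if it diffracts worse. Strong shrinkage can move domains in ways one operator cannot describe, though a rigid protein may tolerate it. Then add the others singly, locating each domain in the more distant cells by molecular replacement with its improved density.

Judge the result against solvent flattening alone, at the same resolution and sharpening. Correlations between crystals should climb to roughly 0.7 or more, but both they and the figures of merit are inflated by the procedure. Independent evidence matters more, such as better connectivity, right-handed helices and emerging side chains. An especially useful test is an anomalous difference map from data withheld from phasing, whose peaks should grow as the phases improve.

If correlations stay low, suspect the operator convention or direction first, then the mask, then domain movement. Viewing the transformed maps superimposed in Coot usually shows which is responsible.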